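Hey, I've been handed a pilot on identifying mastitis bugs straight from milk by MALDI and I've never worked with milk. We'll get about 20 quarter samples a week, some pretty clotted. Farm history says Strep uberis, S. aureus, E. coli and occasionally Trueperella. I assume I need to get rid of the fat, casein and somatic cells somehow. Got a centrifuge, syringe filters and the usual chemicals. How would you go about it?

I'd clear the milk with EDTA and detergent, then spin the bacteria down. Skip the syringe filters, which will clog. Your bigger obstacle is numbers, since direct MALDI needs roughly a million CFU/mL or more and many mastitis samples fall short.

As a starting protocol:

1. Plate 10 µL on blood agar as your reference, keeping it for 48 to 72 hours for Trueperella.
2. Warm the milk to 37°C, vortex hard and let clots settle.
3. Mix 5 mL with 1 mL of 0.5 M EDTA, pH 8, to disperse the casein.
4. Spin at 4,000 g for 15 minutes, chill, lift off the fat and discard the supernatant.
5. Resuspend in 1 mL of 0.5% Triton X-100 for five minutes to lyse somatic cells, adding DNase with magnesium if it turns stringy.
6. Spin at 13,000 g for two minutes and wash twice with water, then once with 70% ethanol.
7. Dry, extract with 10 µL each of 70% formic acid and acetonitrile, spin, and spot 1 µL under HCCA.

Try spiked healthy milk first, at 10,000 to 100 million CFU/mL, with an unspiked blank to reveal milk peaks.

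For weak samples, enrich in BHI for four to six hours, though this also favours contaminants. For badly clotted or mixed ones, spotting young growth from the plate is more dependable.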